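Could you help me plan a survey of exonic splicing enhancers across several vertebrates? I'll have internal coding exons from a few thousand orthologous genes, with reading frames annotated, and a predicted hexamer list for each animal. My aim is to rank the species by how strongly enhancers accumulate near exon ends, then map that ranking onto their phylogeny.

Most people would start by scanning each genome with its own list. However, a list can favour amino acids avoided near its species' boundaries, so the ranking might reflect the predictions more than the animals. Vet each list first.

1. Tally A and C separately for shared and species-specific hexamers, looking for an unusual subset.
2. Trim exons to whole codons and halve them. Divide leucine, arginine and serine into twofold and fourfold blocks, making 23 groups. At each end, take Spearman's correlation between proportional usage and distance across codons 2 to 34.
3. Count each group's codons in all hexamer frames. Subtract the mean from random sets drawn at genomic codon frequencies, and divide by their standard deviation.
4. Rank-correlate these scores with the trends. Without trends, this tells you nothing.

Keep lists giving clearly negative correlations. For positive or near-zero values, also scan all species with one common set, initially the human list. Compare matches per window in flanks and cores, and mark any ranking that shifts between lists as unresolved on your tree.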